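Thioflavin T brightens when it settles into grooves along an amyloid fibril. Yet amyloid-beta monomers mixed with a non-ionic amphipol polymer can form plentiful fibrils, visible by electron microscopy, while the dye stays dim. Possibly the polymer coats the grooves. A binding assay needs access to its target, so obstruction can pass for inhibition.

Consider how this bears on a problem in cell signalling.

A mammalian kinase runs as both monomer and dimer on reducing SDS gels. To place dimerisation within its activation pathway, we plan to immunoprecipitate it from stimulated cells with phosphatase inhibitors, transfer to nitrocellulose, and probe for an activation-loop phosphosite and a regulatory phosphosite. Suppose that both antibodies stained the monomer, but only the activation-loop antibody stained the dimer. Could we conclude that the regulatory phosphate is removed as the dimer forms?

The inference compares antibody binding between two differently packed forms of one molecule. Wherever packing covers a recognition site, the more enclosed form seems to have less of it. The regulatory-site antibody corresponds to the dye, and residual structure in the dimer to the proposed coating. Phosphorylation of the dimer would be underestimated, and we might add a nonexistent dephosphorylation step to the pathway.

The conclusion would therefore be premature. An SDS-resistant dimer can hide one phosphosite on a blot while displaying another, so the activation-loop signal offers no assurance. Divide the beads, prepare one portion as usual, and incubate the others at length in reducing 2× SDS loading buffer. Times of 5 to 60 minutes at 95°C are unvalidated starting points, suitable only if the modification tolerates heat. Blot for total kinase, and select the gentlest condition in which nearly all dimer is lost and monomer increases. Then probe that sample beside the reference. Regulatory-site signal gained at the monomer position would indicate that the dimer carried the phosphate all along.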